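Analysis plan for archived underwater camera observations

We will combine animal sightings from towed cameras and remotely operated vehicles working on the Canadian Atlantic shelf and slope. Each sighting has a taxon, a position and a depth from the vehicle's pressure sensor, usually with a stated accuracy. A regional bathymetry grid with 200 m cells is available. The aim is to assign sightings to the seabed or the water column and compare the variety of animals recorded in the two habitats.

Rationale. We will not automatically delete sightings that are deeper than the gridded seabed. Each cell assigns one depth to an area of varying relief, so a real sighting can fail that test. In occurrence records pooled for northern European seas, about half of those with a depth fail it, although a coarse contour check rejects very few. Results differ between labs, and the size of the loss is not established for Canadian camera data. We will therefore measure it for this archive.

Preliminary count. We will draw a random sample of sightings with depths and divide it into known bottom-dwelling taxa and other taxa. Both groups will be counted before and after the cell comparison. A large decrease in either will be treated as a major change to the dataset and described as such in the results.

Contour check. The study area will be divided at the 500 m contour. Sightings with sensor depths greater than 500 m and positions on the shallow side will be excluded. Only deep readings can fail this step, so a low rejection rate will not be used to predict the next one.

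Cell check. Every remaining sensor depth will be compared with the value of its cell, allowing for the stated accuracy. Sightings will be labelled as above the bottom, at the bottom or below the seafloor.

Handling of failures. Below-seafloor sightings will be withheld from the habitat comparison and retained in the archive with a flag. The flag will denote disagreement with the grid, without assigning blame to the sensor, the position or the bathymetry.

Reporting. One table will give the starting number of sightings with depths, the contour losses, the cell losses and the number assigned to each habitat. We will present every comparison of diversity together with that table.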